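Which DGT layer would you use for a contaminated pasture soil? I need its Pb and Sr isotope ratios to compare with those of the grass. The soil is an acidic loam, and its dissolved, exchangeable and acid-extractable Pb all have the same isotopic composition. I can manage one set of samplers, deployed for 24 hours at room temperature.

The natural candidate, TK100, is a binder that can change the material it touches, and so draw on reserves that would normally stay put. It releases protons, which probably explains why its soil Pb concentrations are about three to ten times those from Chelex. That would spoil an estimate of resupply.

To spoil an isotope ratio, though, the extra Pb would have to differ isotopically from the rest. All your relevant pools match, so collecting more from any of them gives the same answer. Use TK100 alone. It also collects Sr much better than Chelex, and its Sr isotope ratios track those of plants. Deploy for your 24 hours, elute, and measure both sets of ratios in the usual way.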